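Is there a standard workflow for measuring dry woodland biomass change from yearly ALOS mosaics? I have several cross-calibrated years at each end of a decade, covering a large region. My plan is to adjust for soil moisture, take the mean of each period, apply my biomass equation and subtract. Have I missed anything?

You risk reporting path-shaped bands of false gain and loss. These can correlate poorly with soil moisture, probably partly through the provider's earlier adjustments, and averaging just weakens them.

Calculate yearly percentage change in linear power between every early year and every late year. In moving windows three or four paths wide, group pixels by acquisition interval. Discard groups whose change quartiles are outside the window's 10th–90th percentiles in most windows. When averaging each period, weight each year by how many of its pairs remain at that pixel. Then check that stable sites look stable.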